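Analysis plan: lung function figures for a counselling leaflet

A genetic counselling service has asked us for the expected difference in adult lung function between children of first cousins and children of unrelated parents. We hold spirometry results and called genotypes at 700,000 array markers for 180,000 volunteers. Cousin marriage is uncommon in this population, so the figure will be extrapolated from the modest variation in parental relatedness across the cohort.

We will regress forced expiratory volume on F_ROH, the genome fraction in runs of homozygosity exceeding 1.5 Mb, adjusting for age, sex and ten principal components. The leaflet will quote the slope and its confidence limits multiplied by 0.0625.

Using the frequency-based F_UNI could falsely reassure families. The causal recessives appear mostly rare, so chance homozygosity at common markers would shrink our figure to about var(F_ROH)/var(F_UNI) of its size, a particular danger in this outbred cohort. Because reports conflict, we will first check that F_ROH dominates when both are fitted jointly.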